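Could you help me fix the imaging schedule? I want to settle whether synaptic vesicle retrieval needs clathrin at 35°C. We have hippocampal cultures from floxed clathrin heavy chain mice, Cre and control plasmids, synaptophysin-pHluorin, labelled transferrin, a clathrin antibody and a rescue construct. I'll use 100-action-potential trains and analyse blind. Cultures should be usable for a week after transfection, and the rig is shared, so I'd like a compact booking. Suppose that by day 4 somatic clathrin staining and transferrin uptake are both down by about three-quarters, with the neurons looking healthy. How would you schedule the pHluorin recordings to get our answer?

Transferrin uptake is a good gauge of clathrin loss where receptors are internalised through coated pits at the cell body and dendrites. It works because the readout and the depleted protein share a compartment. Here the process of interest happens in boutons, often far down an axon, and both day 4 measurements come from somewhere else.

Would boutons lose clathrin at the same pace? Cre stops new transcripts being made but leaves existing protein to decay. Clathrin is long-lived, concentrated at terminals and reused after each round of uncoating, so the synaptic pool could lag behind the soma. Even if it kept pace, the remaining quarter might handle the modest number of vesicles released by 100 action potentials, though results are mixed across labs on whether losing more would impair retrieval near body temperature. Normal retrieval on day 4 could therefore mean either that clathrin is dispensable or that enough is left, and blinding cannot separate those readings.

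What would waiting cost? Sick neurons might retrieve slowly for nonspecific reasons, but these look healthy at day 4 and should last the week. Rescue addresses Cre toxicity, while resting fluorescence and response size will help reveal declining synapses. Spreading sessions over days 4 to 7 would mostly spend shared rig time on the least interpretable cells.

A late recording still does not guarantee depletion, so the antibody is best used where the pHluorin signal originates. Neighbouring untransfected cells contain plenty of clathrin, which means the measurement must be confined to reporter-positive boutons.

I would book one block on days 6 and 7 after transfection, weighted towards day 7, interleaving control, Cre and rescue coverslips at 35°C and repeating that block for independent cultures. Fix the recorded coverslips and quantify clathrin in the transfected boutons. If retrieval slows and rescue restores it, conclude that clathrin contributes under this stimulus. If retrieval is normal and bouton clathrin is near background, you have good evidence that it is largely dispensable. If substantial clathrin remains, report only that retrieval tolerates partial depletion, and move to earlier transfection or longer-lived cultures before claiming independence.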